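# Erasing a disclination grid in a dual-frequency nematic

When you electrically reset a liquid crystal from a metastable defect network, the network can come back after switch-off. This can happen with square disclination grids in photoaligned cells with periodically rotating anchoring crossed at 90°, filled with dual-frequency mixture 1952H or 1999A. The obvious reset applies a fixed frequency below the crossover to stand the director upright. That can leave a partly restored grid instead of the disclination-free texture.

## Why

The grid probably returns because an energy barrier protects it and some of its structure survives reorientation of the bulk.

Sweeping down through the crossover first leaves fewer defects. Strong director fluctuations appear near the crossover and probably help break up the lines. However, the sweep also adds drive above crossover, a gradual change and possibly more time under field, so copy the whole path before varying its parts.

## What to do

1. Choose a sweep that brackets the crossover at your working temperature, allowing for drift and for drive heating, which is considerable in 1999A. The 1952H crossover is 1.74 kHz at 20 °C.
2. Sweep downward at constant amplitude. For 1952H, go from 5 kHz to 1 kHz at 8 Vrms.
3. Hold below crossover, then switch off. Allow tens of seconds for switching.
4. Inspect after relaxation at zero field, including without polarizers, since disclinations can be faint between crossed polarizers. Expect a stable, largely disclination-free texture, though some defects can remain. Its dark, winding bands between crossed polarizers are not disclinations.

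If patches of grid survive, confirm that you crossed the crossover, then try a slower sweep or higher voltage first.

The outcome of direct drive depends on amplitude, but don't assume that stronger drive makes it reliable. To find out whether you need the sweep, compare both resets repeatedly on the same rewritten grid at equal voltage and total time.

## How far it reaches

Across the two mixtures, the sweep works with gaps of 3.3 to 5.4 µm and pattern periods of 2.6 to 15 µm. Results depend on the mixture, and thicker cells need more tuning. Don't assume that it carries over to much thicker cells, other crossing angles or chiral mixtures.

## When direct drive is still right

A cell that has never held a network needs no sweep for ordinary low-frequency tuning. Nor do you need one before writing the square grid.

When the goal is to erase an existing grid, sweep down through the crossover, finish below it, and judge the result with the field off.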